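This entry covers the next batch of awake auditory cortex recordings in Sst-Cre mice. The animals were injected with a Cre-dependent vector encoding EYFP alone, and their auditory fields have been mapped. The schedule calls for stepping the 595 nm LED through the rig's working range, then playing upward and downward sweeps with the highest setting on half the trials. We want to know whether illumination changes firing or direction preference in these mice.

Run the full series as scheduled.

1. Include the highest setting. Starting dim and stopping early matters when an opsin suppresses interneurons, since strong silencing may leave cortex lastingly bursty and unresponsive, although findings vary between labs. These mice express only EYFP, so there is no opsin to silence the cells.
2. Interleave the trials and compare firing and selectivity directly. Differences reveal effects of light itself, such as heating or the mouse seeing it.
3. Check early against late light-off activity, as usual, because any recording can drift.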